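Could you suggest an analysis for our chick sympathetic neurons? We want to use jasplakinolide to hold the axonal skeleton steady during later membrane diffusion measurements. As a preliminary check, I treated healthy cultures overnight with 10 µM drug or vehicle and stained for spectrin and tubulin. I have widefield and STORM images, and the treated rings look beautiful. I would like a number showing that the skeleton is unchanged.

Sharp rings can coexist with missing skeleton. In mouse DRG axons, this dose leaves most regions periodic while depleting spectrin from others. Whether chick neurons respond similarly needs testing against your vehicle group.

Trace axons from tubulin without viewing spectrin, then calculate the fraction of traced length that is spectrin-positive. Separately, score order as the autocorrelation peak near 190 nm minus the trough near 95 nm, both including and excluding bare segments. Start distally and compare positions in controls, since healthy proximal DRG axons appear less ordered. Describe the skeleton as preserved only if both coverage and order hold up.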